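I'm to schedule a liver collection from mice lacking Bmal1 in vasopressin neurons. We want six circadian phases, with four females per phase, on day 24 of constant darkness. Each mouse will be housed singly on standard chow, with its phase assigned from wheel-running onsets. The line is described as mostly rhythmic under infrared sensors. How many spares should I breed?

My head count borrows a success rate from a different measurement. When a rhythm is faint, a small decline makes it unscorable, so the usable fraction may change with both the readout and the date.

Here I need running onsets in week four. These mice usually keep a weak home-cage rhythm, but most can lose their wheel rhythm after 10–20 days in darkness. A few spares wouldn't cover that, and I'd be sampling an unrepresentative minority.

I can't count on wheels to sharpen this clock's output. Nobody knows why the assays disagree, and other labs' results are mixed, so I'll pilot it before fixing numbers. I'll record mutants and controls for four weeks in darkness, logging temperature alongside running, and run chi-square periodograms on each animal's first and last ten days. If running fades, I'll collect before day 10, or use temperature if it gives a reliable phase. The breeding order will follow from the fraction scorable by that marker on that day.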